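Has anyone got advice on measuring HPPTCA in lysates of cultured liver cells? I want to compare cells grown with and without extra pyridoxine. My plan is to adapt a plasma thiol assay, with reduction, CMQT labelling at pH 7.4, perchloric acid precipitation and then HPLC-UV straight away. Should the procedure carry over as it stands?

I would change the immediate injection, which falls short for HPPTCA even in plasma. With human plasma, that peak enlarges for around five hours at room temperature after the acid is added, then stays put for at least two days. Anything injected sooner is underestimated against fully reacted standards. The cysteine peak is nearly constant over the same period, so don't use it as your guide.

Start by giving the reduced lysate five minutes with CMQT, adding the acid, and letting the uncentrifuged mixture sit for five hours at room temperature. Do the same with your calibrators. The label has to be present, so ageing the lysate beforehand is no substitute.

That timing is established for human plasma, and in lysate it is a starting point to check. Spike one lysate with HPPTCA, split it, and compare a five-hour portion with portions left longer. A five-hour peak that is smaller by more than your usual assay scatter means you are still missing signal. Run that check first, then use a time at which the peak has levelled off for both cultures and all standards.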